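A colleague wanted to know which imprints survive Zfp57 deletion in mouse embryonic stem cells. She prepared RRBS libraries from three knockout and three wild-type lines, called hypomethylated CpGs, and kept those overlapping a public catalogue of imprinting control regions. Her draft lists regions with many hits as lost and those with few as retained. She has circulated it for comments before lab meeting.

Replot each locus with all covered CpGs, including gaps between catalogue entries and 1–2 kb of flanking DNA. An RRBS fragment just outside an approximate boundary can hold almost the whole signal, so few hits cannot establish retention. Where adjoining sites consistently fall from roughly half methylated to nearly unmethylated, merge or extend the entry through that run and no further. Then average all adequately covered sites, significant or otherwise, and show scores under old and new coordinates. Any reversed verdict deserves independent confirmation, because these same samples chose the boundaries.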